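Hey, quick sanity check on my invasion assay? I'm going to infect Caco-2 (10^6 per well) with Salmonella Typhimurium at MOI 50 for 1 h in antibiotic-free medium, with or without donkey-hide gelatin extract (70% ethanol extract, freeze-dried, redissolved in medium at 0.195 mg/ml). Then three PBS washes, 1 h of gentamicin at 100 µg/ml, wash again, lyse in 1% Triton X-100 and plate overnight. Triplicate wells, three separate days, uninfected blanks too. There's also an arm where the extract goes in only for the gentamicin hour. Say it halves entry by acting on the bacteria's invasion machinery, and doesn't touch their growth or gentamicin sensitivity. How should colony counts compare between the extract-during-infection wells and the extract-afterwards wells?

Let's follow what becomes a colony: a bacterium that enters during the first hour and stays sheltered from gentamicin. Extract present during infection halves that number. Extract added after the washes arrives when entry is essentially over, and gentamicin soon kills the remaining surface bacteria. The second hour also leaves little time for intracellular replication.

Could the extract damage the Caco-2 cells, so that they wash off or admit gentamicin? To mimic this effect, we would need to lose about half the infected cells within an hour or two. That is unlikely with roughly 0.02% of a gelatin-derived material, particularly as freeze-drying removes the ethanol and this amount adds negligible osmolarity. Both arms also get an hour of exposure, so substantial toxicity should pull the afterwards wells below untreated as well.

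Could the handling change recovery between the arms? Triton releases the bacteria into any leftover gentamicin, but washing and dilution leave little of it, and Salmonella's outer membrane tolerates brief exposure to 1% Triton. PBS washes can lift some cells, but all wells get the same washes. Gelatin peptides may coat the plastic or cells, yet they are far too dilute to gel and trap bacteria, and we have already stipulated that they don't alter gentamicin sensitivity. None of this plausibly creates or hides a twofold difference.

We should therefore expect the extract-during-infection wells to give about half as many colonies as the extract-afterwards wells, a difference of about 0.3 log. The afterwards wells should match the infected wells without extract, and the uninfected blanks should give no colonies.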